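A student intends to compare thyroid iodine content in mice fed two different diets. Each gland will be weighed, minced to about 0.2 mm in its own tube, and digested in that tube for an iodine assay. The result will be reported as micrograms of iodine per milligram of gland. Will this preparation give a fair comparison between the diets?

A total iodine assay measures the iodine in the digest, whether or not it came from intact follicles. The calculation follows from that.

Let the gland have mass m and iodine concentration c, so that it contains c × m. Cutting divides this amount among the fragments and any released fluid. Everything stays in the tube, so the sum remains c × m. Assuming the usual complete digestion and recovery, dividing measured iodine by m returns c. Fragment size appears nowhere in the answer.

Fine mincing becomes a concern when thyroid must survive as a graft. In mouse spleen, 0.2 mm pieces delivered by fine needle disappear within a month, while larger pieces through wider needles survive. That outcome varies between labs, so people making grafts should compare sizes through one needle.

This student's tissue goes directly into digestion. No follicle has to stay alive, and there is no injection in which material could be lost. The student should mince as planned, run the normal blanks and standards, and compare the diets.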